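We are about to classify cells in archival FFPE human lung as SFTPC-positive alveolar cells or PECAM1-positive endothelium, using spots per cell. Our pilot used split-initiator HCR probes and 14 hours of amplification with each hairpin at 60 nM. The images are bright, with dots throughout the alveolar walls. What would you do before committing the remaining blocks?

I would tune the hairpin concentration first. Some of those dots may be nonspecific products of prolonged amplification with excess hairpin, which would inflate both cell classes. A shorter reaction sacrifices brightness that autofluorescent lung demands, so leave it at 14 hours and dilute each hairpin tenfold, to 6 nM.

This reportedly lowers background while leaving countable spots, although the benefit has not been quantified. Run 6, 20 and 60 nM on neighboring sections, with and without probes, and take the lowest level that preserves detection of both cell types.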